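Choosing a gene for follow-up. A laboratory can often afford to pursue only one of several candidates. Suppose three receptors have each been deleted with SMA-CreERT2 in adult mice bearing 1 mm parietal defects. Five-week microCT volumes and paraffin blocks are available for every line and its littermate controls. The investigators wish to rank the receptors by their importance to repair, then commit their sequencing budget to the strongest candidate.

A small parietal defect heals from three sites, and the dural surface supplies around 60% of the new bone. SMA-CreERT2 acts mainly at the other two, the outer surface and leading edge. Total volume is therefore dominated by old bone and untargeted growth. A deletion that halves repair in the targeted sites may shift it by only a few percent, so a ranking based on scans may largely reflect noise.

Rank the genes where they were deleted. Establish the labeled sites in injured reporter mice on the same tamoxifen schedule, and designate those as primary. Stain central sagittal sections with hematoxylin and eosin, including a constant flank of at least 0.5 mm. Follow the cement line to outline outer, edge and dural new bone separately, and average each per animal. For every labeled site, calculate 1 − (knockout mean/control mean), with a confidence interval.

Favor the receptor with the largest well-supported loss that matches the labeling. The ranking applies only to targeted cells, and the shares need remeasuring if age, defect size or dural integrity differs.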